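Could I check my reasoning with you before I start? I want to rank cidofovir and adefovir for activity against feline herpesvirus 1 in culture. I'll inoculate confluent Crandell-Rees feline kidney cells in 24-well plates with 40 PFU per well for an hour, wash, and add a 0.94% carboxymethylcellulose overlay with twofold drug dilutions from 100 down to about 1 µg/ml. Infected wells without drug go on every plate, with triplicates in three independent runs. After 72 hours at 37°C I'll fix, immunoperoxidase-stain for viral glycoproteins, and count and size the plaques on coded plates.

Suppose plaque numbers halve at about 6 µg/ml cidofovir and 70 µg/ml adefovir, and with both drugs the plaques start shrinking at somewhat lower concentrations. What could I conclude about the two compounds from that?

If this ranking later proved wrong despite good controls, the likeliest blind spot would be the health of the drug-treated cells. Infected wells without drug show that the virus and monolayer behave, but cannot show whether a drug reduces plaques by harming the host. Both compounds are nucleotide analogues whose active metabolites can also inhibit cellular DNA polymerases, so the possibility deserves sizing up.

To overturn the ranking, toxicity would have to explain cidofovir's effect at 6 µg/ml, roughly 20 µM. That is unlikely over three days in a confluent monolayer, where little cellular DNA synthesis is needed and the herpesvirus polymerase is the more sensitive target. Substantial cell loss would also be visible when the plaques are read. Some host effect is more plausible for adefovir at 70 µg/ml, roughly 250 µM, but it would flatter the weaker drug, making the true antiviral gap wider. Uninfected, drug-treated wells with a viability readout would be needed to claim a selectivity index, but the ranking does not hinge on them.

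The earlier fall in plaque size is also no particular sign of toxicity. Both drugs act after entry, so partial inhibition slows each round of replication and spread while still allowing a focus to form. Counts fall only when foci become too small to score, and immunostaining detects quite small ones. Size should therefore respond first.

The supported conclusion is that both compounds inhibit feline herpesvirus 1 plaque formation, with cidofovir about twelve times more potent. Their molecular weights are nearly equal, so the molar ratio is essentially the same, and the gap far exceeds the resolution of twofold dilutions. Adefovir's value is less precise because it lies near the top of the range. The ranking applies to these cells and conditions, reflecting uptake and phosphorylation as well as polymerase inhibition, and does not by itself establish efficacy or safety in cats.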